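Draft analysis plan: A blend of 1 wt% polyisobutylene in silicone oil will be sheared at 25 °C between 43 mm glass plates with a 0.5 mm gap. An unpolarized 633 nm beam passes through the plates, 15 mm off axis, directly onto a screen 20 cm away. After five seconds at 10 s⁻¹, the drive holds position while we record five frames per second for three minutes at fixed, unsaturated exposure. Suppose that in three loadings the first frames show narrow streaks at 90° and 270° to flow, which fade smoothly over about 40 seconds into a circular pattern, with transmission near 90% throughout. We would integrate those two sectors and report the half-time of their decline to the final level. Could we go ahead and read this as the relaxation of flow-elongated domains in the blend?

The screen shows light scattered by refractive index variations, and an object stretched along the flow scatters into a narrow streak perpendicular to it. Polyisobutylene and silicone oil are ordinarily immiscible and differ in index, and you apply a nominal 50 strain units, so elongated droplets would give just this pattern. I still want to see whether anything else in the beam could.

Scratches or wiping marks on the glass can make streaks, but with the drive holding position they would stay put, whereas yours disappear. Flow birefringence needs polarizing optics to become an intensity pattern, and you have none. The meniscus could produce a flare, but it lies 6.5 mm from the beam, thirteen gap widths away. Camera blooming and automatic gain are excluded by the fixed, unsaturated exposure.

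Stretched air bubbles would have the right orientation. However, stray bubbles are unlikely to occupy the beam and give the same smooth decay in three loadings, while the dispersed polymer is there every time. Could the scatterers simply be leaving? With the plates stopped there is little to carry them away, and settling of small droplets in viscous liquids of similar density is slow. Departure would also dim the pattern without making it circular. Laser drift fails for the same reason, and steady transmission near 90% argues against either a large turbidity change or enough multiple scattering to wash out persistent anisotropy.

That leaves domains losing their elongation. Long threads can break up as well as retract, but regular breakup tends to produce additional bands displaced along the flow direction, and you describe only smooth fading. Either route would still be relaxation of elongated domains. The distinction would matter if you converted the half-time into an interfacial tension or a single droplet's time constant, which you aren't proposing. Measuring to the final level removes the static background, and about 200 frames across the decay resolve it comfortably.

Yes, go ahead as drafted and report it as the half-time of the scattering decay from relaxing, flow-elongated domains. I am confident in that reading.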